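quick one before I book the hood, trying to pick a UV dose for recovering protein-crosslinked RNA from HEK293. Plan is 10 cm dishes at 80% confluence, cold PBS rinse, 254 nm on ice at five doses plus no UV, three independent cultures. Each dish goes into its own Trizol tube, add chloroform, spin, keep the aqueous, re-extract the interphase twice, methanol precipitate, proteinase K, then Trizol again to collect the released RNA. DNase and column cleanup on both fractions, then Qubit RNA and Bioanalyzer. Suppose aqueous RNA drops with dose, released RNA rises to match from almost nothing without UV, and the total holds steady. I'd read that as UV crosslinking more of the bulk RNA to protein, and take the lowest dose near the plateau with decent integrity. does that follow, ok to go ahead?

Let's track where the RNA goes. In Trizol and chloroform, free RNA enters the aqueous phase, while RNA covalently attached to protein collects at the interphase. Proteinase K removes that protein, so the RNA becomes aqueous in the next extraction. More crosslinking should therefore move RNA from our first fraction into our second.

Could free RNA simply be trapped at the interphase? Some can be, but we re-extract twice, and the unirradiated dishes yield almost nothing. That also argues against a meaningful background of RNA that sits there regardless of UV. DNA collects there too, but DNase, column cleanup and an RNA-selective dye make it an unlikely source of the signal.

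Could UV be destroying RNA, or could we be losing cells? Either would lower the aqueous yield, but neither would produce a matching rise in released RNA with a steady total. Since each dish has its own tube, we can check that balance within each sample. UV also makes RNA photoproducts and RNA-to-RNA links, but those should largely stay aqueous, so they poorly explain material that resists repeated extraction and returns after protease treatment. Irradiating on ice limits any biological response as well.

Then we should ask what the plateau represents. Most cellular RNA is ribosomal, so the curve mainly reflects rRNA, and a single crosslink can move an entire molecule. It won't give us the best dose for a particular protein or short transcript, but your claim concerns bulk RNA, so that is no objection. Higher doses add damage for little extra recovery, which is why choosing the lowest dose near the plateau and checking the Bioanalyzer trace makes sense.

So yes, the reading follows, and I'd book the hood and go ahead as planned. If we see that pattern, I'm quite confident it reflects increasing crosslinking of bulk RNA to protein, with little risk that degradation or carryover is steering us to the wrong dose.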